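A gene trap is meant to knock out a gene by interrupting its message. Yet a trap in mouse Sema6a spares retinal cells that outright deletion affects, probably because some message is spliced around the obstacle. In general, obstructing a gene guarantees less than removing it.

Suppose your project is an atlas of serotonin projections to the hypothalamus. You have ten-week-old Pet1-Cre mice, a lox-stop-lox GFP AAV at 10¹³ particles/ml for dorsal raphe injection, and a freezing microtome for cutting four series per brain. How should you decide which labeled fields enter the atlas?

This reporter is also merely obstructed, and rare escapes become visible when many cells carry many copies. The stop cassette is the trap's counterpart, with non-serotonergic neurons supplying most of the opportunities. Residual expression here adds axons, and potentially whole targets.

Allow for about 1–10% of labeled ascending axons being non-serotonergic, even with good cell body specificity. FLEX vectors also leak, so verify the fibers directly:

1. Reserve one series covering the injection and every target.
2. Incubate for 48 hours at 4°C with chicken anti-GFP (1:1,000), goat anti-serotonin transporter (1:5,000) and rabbit anti-serotonin (1:5,000) in PBS with 0.2% gelatin and 0.25% Triton.
3. Apply spectrally distinct donkey secondaries (1:200) for two hours at room temperature.
4. Collect 63× confocal stacks in each field.
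5. Admit only fields where transporter or serotonin labeling accompanies the GFP axons through successive planes. Record GFP-only fibers as unconfirmed, since real serotonin axons can stain weakly.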